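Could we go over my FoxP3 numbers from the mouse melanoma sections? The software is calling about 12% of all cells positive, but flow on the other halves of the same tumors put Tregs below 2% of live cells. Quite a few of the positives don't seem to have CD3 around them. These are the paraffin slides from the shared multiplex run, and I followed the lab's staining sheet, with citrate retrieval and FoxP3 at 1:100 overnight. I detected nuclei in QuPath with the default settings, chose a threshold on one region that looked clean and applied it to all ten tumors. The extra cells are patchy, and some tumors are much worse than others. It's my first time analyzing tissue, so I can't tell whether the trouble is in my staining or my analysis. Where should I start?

Start with the analysis, since a threshold chosen on one clean region will often count background elsewhere. Flow and imaging rarely match exactly, but patchy positives without CD3 are probably false. Inspect about 30 in your worst tumor, viewing each channel separately. Real FoxP3 is nuclear, with a CD3 rim.

If they are dim or glow in several channels, suspect background from necrosis, red cells or folds. Exclude those areas and heavy pigment, then threshold on mean nuclear FoxP3 using regions from all ten tumors. If the outlines are wrong, adjust nuclear size and smoothing or try StarDist, since the defaults can split large nuclei and count debris.

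If the signal mirrors another marker, suspect bleed-through or incomplete antibody stripping, and ask for the shared run's single-stain controls. If the run detected EdU earlier in FoxP3's channel, check a post-bleach image and move FoxP3 to another channel if nuclei still glow, since clicked AZDye 488 can survive borohydride bleaching. If haze appears only in FoxP3 and disappears without the primary, titrate from 1:100 to 1:400 alongside spleen, trying pH 9 retrieval if true nuclei are weak. I'd only restain after these checks.

Then count Tregs as cells positive for both CD3 and FoxP3, and validate against hand counts in a few fields per tumor, rather than tuning to match flow. Comparing Tregs as a fraction of T cells is fairer, because dissociation recovers tumor cells and lymphocytes unequally.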